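In mice with partial 21-hydroxylase deficiency, urinary tetrahydrocorticosterone can fail as a marker in males, because it can be undetectable even in wildtypes. An assay built on it then distinguishes genotypes only in females. In the same animals, a tetrahydroprogesterone with three additional hydroxyl groups rises in mutants of both sexes.

The impaired enzyme causes progesterone to accumulate and corticosterone to fall. In general, an enzyme block raises its substrate, and a product that is undetectable in healthy controls cannot show a decrease. Why tetrahydrocorticosterone goes undetected in males is unknown: they may excrete little, or assay sensitivity or recovery may be inadequate.

Use the hydroxylated progesterone metabolite as the main urinary marker, with tetrahydrocorticosterone as support in females. This separates genotype groups in both sexes, but gives no urinary measure of glucocorticoid output in males. A workable recipe is to collect urine for 24 hours in metabolic cages, store it at −80 °C and analyse it by GC-MS against same-sex wildtypes. Report the structure as tentative, since the extra hydroxyls are probably at positions 6, 11 and 16 but another isomer is possible. Diagnostic cutoffs and response to treatment aren't established.

This pattern holds in untreated, 20-week-old homozygous humanized CYP21A2-R484Q mice on a C57BL/6NCrl background. Strain or age might change which metabolite works best. In a similar model, treat this compound as the first candidate and keep conventional metabolites in the panel, because simpler progesterone metabolites predicted from human metabolism shouldn't be assumed to fail.

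Before resting a study on one marker, run full-scan GC-MS on urine from three or four mutants and wildtypes of each sex at your study age, normalizing to creatinine or 24-hour output. Compare the candidate, pregnanediol isomers, 11-oxo-pregnanediol and tetrahydrocorticosterone. Drop tetrahydrocorticosterone for any sex in which it is undetectable in wildtypes.

The usual markers remain right when you can sample blood, as plasma progesterone and corticosterone distinguish genotypes in males at eight weeks and in both sexes at 20 weeks. In human patients, keep using 17-hydroxyprogesterone and its urinary metabolites.

For mouse urine, choose a conventional marker if it has an authentic standard and separates genotypes equally well. If only the hydroxylated metabolite works, adopt it and validate it in new animals. If none works, examine other mutant-enriched peaks or use plasma progesterone.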